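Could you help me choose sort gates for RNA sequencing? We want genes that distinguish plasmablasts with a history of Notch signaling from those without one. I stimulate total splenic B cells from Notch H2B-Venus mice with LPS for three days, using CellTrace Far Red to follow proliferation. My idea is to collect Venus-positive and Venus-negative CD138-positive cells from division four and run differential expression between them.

Settle what those groups represent before paying for libraries. Even within one division, Venus-low cells become more common as CD138 rises. Your gene list could largely describe plasmablast maturity. The negative gate could also contain descendants of signaled cells, since about half of marginal zone cells are dim before culture despite high Hes1. These appear especially primed to differentiate.

I would proceed in this order.

1. In a pilot, split division four into CD138 bins and calculate each bin's Venus-low percentage.
2. Sort fresh follicular cells and bright and dim marginal zone cells, cutting at the histogram valley. Measure Hes1 and Dtx1 in each, remembering that other pathways also regulate them.
3. Culture these founders separately. Compare background-subtracted Venus with its starting value divided by 2^n after n divisions, wherever that prediction exceeds background. A shortfall suggests extra loss.
4. Sequence progeny matched for both division and CD138, and name the groups by founder.

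Sorting before culture matters most, because it gives you known ancestry. Keep the pilot, since the evidence is correlative and no loss mechanism is established.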